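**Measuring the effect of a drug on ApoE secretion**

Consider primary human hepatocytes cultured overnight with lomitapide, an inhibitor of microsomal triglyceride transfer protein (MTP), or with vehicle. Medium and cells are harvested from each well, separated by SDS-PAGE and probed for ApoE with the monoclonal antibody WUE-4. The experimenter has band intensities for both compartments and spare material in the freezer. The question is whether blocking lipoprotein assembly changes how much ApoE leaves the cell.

These intensities should be read as amounts only after the samples have been digested with neuraminidase. ApoE carries variable amounts of sialic acid, and its sialylated forms migrate more slowly and give less signal with WUE-4, even after denaturation. MTP inhibition can increase sialylation in primary hepatocytes, so unchanged secretion may appear to fall. Secreted ApoE can also be much more sialylated than cellular ApoE, making the exported share look too small. Neither summing bands nor using a recombinant standard recovers the missing signal.

Prepare lysates in 1% Triton X-100 with protease inhibitors, since SDS can inactivate the enzyme. Concentrate dilute medium on a 10 kDa filter and check recovery. Divide every medium and lysate, vehicle included, into two equal portions. Add broad-specificity neuraminidase to one and buffer to the other, and incubate both at 37°C, initially for one hour. Add sample buffer and run the partners on one gel, with an enzyme-only lane to reveal cross-reactivity.

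Digestion is complete when the upper bands merge into a faster band and further enzyme or time adds no signal. Verify that the strengthened bands remain in the linear range.

Sum the ApoE bands in each lane and calculate the gain, G = digested signal / mock signal. Base comparisons on digested lanes or, equivalently, use this formula:

Corrected ratio = mock ratio × G(drug) / G(vehicle).

The exported share is M / (M + C), where M and C are the digested medium and cell signals scaled to the entire well. It reflects release minus reuptake and degradation.

Evidence for this bias is limited to one antibody and cultured liver cells, and no universal correction factor is established. Measure gains in each experiment, and verify important differences by mass spectrometry of unglycosylated peptides.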